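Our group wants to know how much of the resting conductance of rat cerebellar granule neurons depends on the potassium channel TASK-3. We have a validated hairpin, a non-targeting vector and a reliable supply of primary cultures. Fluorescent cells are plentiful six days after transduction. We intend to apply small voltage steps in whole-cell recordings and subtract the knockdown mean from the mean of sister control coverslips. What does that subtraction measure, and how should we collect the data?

A small step near rest draws current through all open channels, so G = ΔI/ΔV is a sum. At culture age t, write it as B(t) + T(t), where T is the target's contribution and B is everything else. If the hairpin removes a fraction f of T and leaves B alone, then

G(control) − G(knockdown) = f(t) × T(t).

Age matching cancels B, but the answer still depends on age. While T is small, even perfect silencing gives a small difference. Dividing by capacitance only rescales it.

You therefore need to record after the properties level off. Mouse granule neurons are still changing at days 8–10 and settle at about two weeks, when DPP6 knockdown has much more effect, which suggests days 14–18. That guidance is qualitative and may not transfer to rat cells or TASK-3.

Pilot both groups near days 10, 14 and 18 from plating, continuing if values still move. Require strong repetitive firing and steady resting potential and input resistance in controls. Then fix the window and interleave fresh cultures within it.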